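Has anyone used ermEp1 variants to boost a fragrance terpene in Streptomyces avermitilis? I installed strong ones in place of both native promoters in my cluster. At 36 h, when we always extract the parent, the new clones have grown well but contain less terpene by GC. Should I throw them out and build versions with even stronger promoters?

Discarding them now could mistake late producers for poor ones. Nominally constitutive promoters can delay production, perhaps by half a day, and extend it by days. That rests on little evidence, so test it in your host. Follow terpene and dry biomass in triplicate parent and clone cultures every 12 h, sampling more often between 12 and 30 h. Continue for at least 96 h, until titers plateau, and compare each strain's maximum. Stronger promoters need not start earlier, and balance matters separately, so also try pairing strong with moderate.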